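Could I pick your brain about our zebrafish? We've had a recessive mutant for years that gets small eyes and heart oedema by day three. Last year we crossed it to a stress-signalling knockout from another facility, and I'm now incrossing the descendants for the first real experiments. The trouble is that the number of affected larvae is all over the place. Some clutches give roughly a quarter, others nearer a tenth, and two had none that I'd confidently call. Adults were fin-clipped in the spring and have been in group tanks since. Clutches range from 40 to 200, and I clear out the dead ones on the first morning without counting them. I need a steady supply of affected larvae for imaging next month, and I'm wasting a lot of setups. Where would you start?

I'd start by re-clipping the adults, genotyping both loci and housing them so that you can identify individuals. My best bet is that the stress knockout is segregating and suppressing your phenotype, as p53 loss does for many small-eye mutants. If only homozygous knockout rescues, two carriers of your mutation give 25% affected when either lacks the knockout, about 19% when both are heterozygous for it, 12.5% when one is heterozygous and the other homozygous, and none when both are homozygous. That is close to your range.

Next likeliest is a non-carrier from a tank or clipping mix-up. That would explain the blank clutches, but would only give a tenth if you spawn in groups or pool eggs. The third possibility is that mutants are dying early and leaving with your morning clear-out. Sampling noise matters too, since four affected out of 40 can occasionally be chance, whereas 20 out of 200 cannot reasonably be.

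To separate these, set up single pairs, count fertilised eggs on day zero and deaths each morning, and keep about 50 per dish at 28.5 °C. Score on days three and five, since rescue may just be a delay. Then genotype about 96 unselected larvae from a low-yield pair at both loci. Normal-looking homozygous mutants mean suppression. Score knockout heterozygotes as their own class, since a normally recessive allele can sometimes suppress with one copy. If rescue doesn't track the knockout at either dose, suspect another modifier from the imported background. Too few homozygotes alongside early deaths points to lethality, while none at all in a healthy clutch suggests a non-carrier parent.

For next month, keep the pairs that give a quarter and rotate them, resting each for one to two weeks. Allow about 200 fertilised eggs for 40 usable larvae. Your original carrier stock is the fallback if you only need the single mutant. If the experiment needs doubles, genotype every larva after imaging rather than choosing by appearance, because the normal-looking ones could be your most interesting result.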